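Checks that share a weakness can be unanimous and wrong. Two things I've been reading show this.

In optical scans of the eye, collagen alters light's polarization, so intact tissue can look like a gap. Other slices and viewing planes show the gap too, since all rely on the same polarization-sensitive detection.

In flies, two ways of disabling a gene can both yield sickly adults, although inherited null mutants are healthy. Possibly each has its own artifact, and general sickness is too common an outcome to distinguish them.

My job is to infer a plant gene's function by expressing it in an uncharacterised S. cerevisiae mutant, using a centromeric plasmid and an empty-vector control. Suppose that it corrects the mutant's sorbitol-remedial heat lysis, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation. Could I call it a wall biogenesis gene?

These are three views of one outcome, so one alternative could explain them all. Wall stress is my equivalent of the flies' sickness: it is real, but its source is uncertain. Retained glycerol causes all three phenotypes by raising turgor against an apparently fortified wall. I might be mislabelling a gene that restores glycerol export.

I need to characterise the host first: lysis kinetics in 150 µg/ml Zymolyase 20T beside wild type and no-enzyme controls, intracellular glycerol, and deletion of both GPD1 and GPD2. Slow digestion, high glycerol and suppression would favour glycerol homeostasis. I'll propose a wall function only if all three go the other way.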